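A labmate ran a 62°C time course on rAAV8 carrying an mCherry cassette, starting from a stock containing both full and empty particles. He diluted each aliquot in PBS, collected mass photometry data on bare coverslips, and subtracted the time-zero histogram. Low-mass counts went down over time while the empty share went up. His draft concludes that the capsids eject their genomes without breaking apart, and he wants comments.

The low-mass background in these measurements depends on how readily capsids leave the glass. Unheated rAAV8 unbinds often, apparently generating spurious counts below 2 MDa, whereas heated capsids with VP1/VP2 stay put. Subtracting time zero therefore removes too much and could hide real fragments. A buffer blank would miss this background altogether.

He should restore the signed histograms and work out U = unbinding/(binding + unbinding) from mirrored capsid windows at every time point. If counts within 2 MDa on both sides of zero decline with U, changing adhesion is the likely explanation. Sedimentation velocity at 230 and 260 nm can then show whether smaller species exist.

The ejection claim also needs support, because his original empties gain share whenever full capsids aggregate or disintegrate faster. He should repeat with verified empty-free stock, or count each population against a pBR322 spike on APTES-coated glass. Paired nuclease digests will test for free or tethered genomes, and absorbance lost in a slow spin will reveal aggregates. For now, neither half of his conclusion is established.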